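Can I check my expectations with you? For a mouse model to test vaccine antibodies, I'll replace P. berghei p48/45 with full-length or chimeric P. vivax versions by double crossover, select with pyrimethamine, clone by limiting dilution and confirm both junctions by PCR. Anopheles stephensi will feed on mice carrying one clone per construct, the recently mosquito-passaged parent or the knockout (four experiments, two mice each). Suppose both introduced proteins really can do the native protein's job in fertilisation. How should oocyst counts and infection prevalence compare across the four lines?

I'd expect both replacement lines to transmit about as well as the parent, with most mosquitoes infected and broadly overlapping oocyst counts. The knockout should give few or no oocysts and much lower prevalence.

Male gametes need P48/45 to attach efficiently to females, so losing it cripples fertilisation, though the occasional zygote still forms. If your proteins do that job and are expressed normally from the native locus, that bottleneck goes away.

With one clone per construct, I do wonder about picking an oddity, say a poor gametocyte producer. But that mostly arises with prolonged blood passage, and your parent has recently been through mosquitoes. Selection and cloning add only a few passages. An incidental change would also tend to reduce transmission, and would hardly mimic rescue in two independently made lines. So that doesn't alter my prediction.

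Counts will scatter widely between mosquitoes and between feeds, so I wouldn't read much into a modest gap in one experiment. Across all four, you should see three lines transmitting well and the knockout far below them.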